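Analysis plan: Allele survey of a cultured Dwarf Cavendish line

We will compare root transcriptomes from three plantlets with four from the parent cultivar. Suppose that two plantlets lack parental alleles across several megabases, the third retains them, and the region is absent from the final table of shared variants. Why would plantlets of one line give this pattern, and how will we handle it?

A cultured banana line can be genetically mixed, among plantlets and within them. One sample retaining the alleles then excludes even the predominant loss from a shared table. The losses themselves probably reflect deletion of one copy, although recombination has not been excluded.

We will therefore score each plantlet against the parent independently, retaining homozygous clusters across neighboring genes. Because silencing can imitate loss, we will confirm them in DNA, using dozens of plantlets for frequency and several organs of three plants for chimerism. Only point markers will require unanimous calls.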